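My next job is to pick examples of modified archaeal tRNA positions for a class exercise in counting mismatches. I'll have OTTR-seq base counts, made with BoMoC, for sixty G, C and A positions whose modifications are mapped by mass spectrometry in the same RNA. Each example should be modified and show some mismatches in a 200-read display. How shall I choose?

I'd normally take anything above 5%. That resembles screens in which rare mistakes on plentiful negatives become false finds, as when misjudged droppings put animals on empty survey plots. Across whole tRNAs, unmodified G and C often clear 5%, even significantly, which is why confident discovery takes over 10% for G/C and over 5% for A/U, with adjusted p < 0.05.

For that to hurt me, though, my pool would have to contain unmodified positions. All sixty are independently known to be modified, so no cutoff can admit a false example. I'll use 5% for every base, which should give the students roughly ten or more mismatches to count in each display.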